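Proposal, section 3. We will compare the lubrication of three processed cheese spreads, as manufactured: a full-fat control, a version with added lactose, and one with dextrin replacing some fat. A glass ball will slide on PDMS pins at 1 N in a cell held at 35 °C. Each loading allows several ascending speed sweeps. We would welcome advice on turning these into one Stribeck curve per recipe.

Review. Uneven softening of the fat with room temperature is the obvious concern, but the thermostatted cell deals with that.

I am more interested in the fact that one portion is measured repeatedly by a method that works it mechanically. If a test leaves a lasting change, each repeat inherits it, and the readings can settle on a value belonging to a material that the test created.

Here, sliding probably merges fat droplets into a persistent film. Later sweeps on spreads tend to have a lower, narrower friction peak, with more change in full-fat and lactose recipes than in dextrin-rich ones. Pooling sweeps could therefore make your control look too slippery and distort the effect of replacing fat.

Please build each representative curve from the first sweeps of fresh aliquots. Load new spread for every replicate, keep handling and resting time constant, and do no running-in with sample present. Record three ascending sweeps, and average across aliquots separately for each sweep number, with standard deviations. Compare recipes on sweep one, and show sweeps two and three alongside as evidence of how well each withstands shear.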